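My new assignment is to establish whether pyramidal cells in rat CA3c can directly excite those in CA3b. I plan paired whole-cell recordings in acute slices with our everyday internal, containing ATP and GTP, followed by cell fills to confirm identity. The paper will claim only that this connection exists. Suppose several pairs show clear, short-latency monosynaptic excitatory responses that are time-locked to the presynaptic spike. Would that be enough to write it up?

I should keep the everyday internal and report the connection. Pipette ATP and GTP do hide most pyramidal-to-pyramidal connections in paired recordings from rat CA3 slices, so if I were measuring how common they are, I would omit both and treat the rate as a lower bound.

My claim, though, is only that one class can excite the other. Masking makes connections go unseen, and it cannot undo one that I have clearly recorded. With those responses and confirmed cell identities, I will go ahead and write that CA3c cells can excite CA3b cells.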